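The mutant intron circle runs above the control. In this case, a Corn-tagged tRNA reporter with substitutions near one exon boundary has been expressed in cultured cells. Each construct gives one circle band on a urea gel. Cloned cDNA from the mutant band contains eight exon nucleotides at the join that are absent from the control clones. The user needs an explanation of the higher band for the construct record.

Such bands arise when the endonuclease frees the intron and a ligase joins its ends, so a cut inside an exon carries extra bases into the circle. Substitutions can also slow a circle whose junction is unchanged, possibly through folding or modification, which is why a shift alone cannot establish a moved cut. Here the junction has been read and contains exon sequence. Accept the ordinary interpretation. Align those bases to the mutant precursor to identify the affected boundary, and record a displaced splice site giving a circle eight nucleotides longer.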